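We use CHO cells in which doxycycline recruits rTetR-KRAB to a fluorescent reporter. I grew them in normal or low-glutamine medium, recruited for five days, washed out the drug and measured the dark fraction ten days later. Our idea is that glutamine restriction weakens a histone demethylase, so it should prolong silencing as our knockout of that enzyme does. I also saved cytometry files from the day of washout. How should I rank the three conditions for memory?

A late dark fraction arises from three things: how well cells were silenced during recruitment, how well they kept that state, and how often they divided. A nutrient change can affect all three, so it need not behave like deleting one enzyme. In fission yeast, low glucose lowers the anti-silencing factor Epe1 yet weakens tethered silencing before release. That evidence is thin and may not carry over to CHO cells, so treat this plan as a reasoned precaution.

Open the washout-day files first. Set one dark gate at the 99th percentile of reporter-free cells. Overlay each complete distribution on those of silenced cells in normal medium and cells never given doxycycline. Look for a dim shoulder or shifted peak as well as a changed percentage.

Where the starting distributions agree, divide the day-ten dark fraction by the washout-day dark fraction. Count cells at each passage and compare at equal doublings too, because glutamine restriction can slow growth and make silencing seem durable.

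Where they disagree, leave that condition out of the ranking. Report altered initial silencing and say that memory is unresolved. The ratio rescales a cell count, but it cannot make weakly and deeply repressed chromatin equivalent, and a small denominator makes it erratic. Late dark cells from that condition should not be sequenced as memory cells.

If a separate dark peak exists, you could sort it before washout, check H3K9 methylation by ChIP, and culture it with and without doxycycline. The answer then applies to those cells alone.

Finally, test the demethylase idea at a native target, by expression and ChIP. Measure the enzyme's protein as well as its RNA. If restriction acts through it, restriction should add little to the knockout, and restoring its activity should reverse the effect. Even then, stronger native repression would not establish inheritance.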